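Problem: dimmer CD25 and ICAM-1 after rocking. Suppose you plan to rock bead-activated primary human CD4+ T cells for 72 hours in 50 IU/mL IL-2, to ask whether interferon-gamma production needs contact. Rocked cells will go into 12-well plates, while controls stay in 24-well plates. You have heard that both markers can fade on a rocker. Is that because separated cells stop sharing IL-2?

**What happens.** Days of rocking can leave surface CD25 and ICAM-1 below static levels, even at this IL-2 dose. A decline is a sensible prediction, but results differ between labs, and neither its size nor a general loss of activation is established. If your readout also depends on these markers, assigning its whole change to separation could exaggerate the role of contact.

**Cause.** Your explanation is plausible but unproven. Motion may break up clusters held together by ICAM-1 and LFA-1 and so reduce local IL-2 exchange. Your 12-well plates also spread cells over roughly double the area, which might dim the markers with no movement at all.

**What to do.**

1. Begin with about three donors, activating each donor's cells as one batch.
2. Divide each batch between static and rocked 12-well plates of the same type, with equal volume, density and feeding. This is the most important change to your design.
3. Keep the static 24-well plate as a third arm.
4. Make sure rocking reduces clumping without costing viability.
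5. Stain both markers at the split and at 48 and 72 hours. Record intensity over all live cells alongside percent positive, since a dimmer cell can still fall inside the positive gate.
6. Using untreated cells, calculate log2(rocked intensity / static intensity) from the 12-well plates for each donor and marker. Choose the final donor count from the mean and spread. Compare the two static arms to see what format does.

**Resolution.** If neither motion nor format moves either marker across your final donors, keep the planned comparison and report that both were stable. If only format matters, run everything in matching plates. If rocking raises or lowers either marker, report that the interferon-gamma difference may involve agitation and cell state along with lost contact.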